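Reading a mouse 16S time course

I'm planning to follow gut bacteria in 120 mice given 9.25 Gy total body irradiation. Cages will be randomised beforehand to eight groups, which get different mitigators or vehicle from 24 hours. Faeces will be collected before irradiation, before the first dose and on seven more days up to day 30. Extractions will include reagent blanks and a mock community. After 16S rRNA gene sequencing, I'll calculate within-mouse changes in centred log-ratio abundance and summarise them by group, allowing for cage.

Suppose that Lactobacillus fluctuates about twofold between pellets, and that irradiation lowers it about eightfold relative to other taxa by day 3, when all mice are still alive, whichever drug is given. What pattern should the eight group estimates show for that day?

My first thought is that change scores invite regression to the mean, since a group whose baseline pellets happened to be rich in Lactobacillus will appear to fall further. How big could that be? Treating twofold fluctuation as a standard deviation of roughly one log2 unit, the baseline mean of 15 mice wanders by about 0.26 units, against a true fall of three. Even if cage mates fluctuated together, leaving only three to five independent units per group, it would be around half a unit. Because cages are randomised rather than selected for high starting values, this error has no preferred direction. It can shuffle the ranking of groups, but it cannot produce or erase a large shared decline.

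Next I wonder whether irradiated faeces suit the method. Sequencing with log-ratios works best on bacteria-rich material, where the taxon is counted well above zero and the reference community is reasonably stable. Irradiated mice eat less and may pass smaller pellets, but those should still contain far more bacterial DNA than the reagents do, which the blanks will check. Lactobacillus is usually plentiful in mice. If it started at, say, 5% of 20,000 reads, an eightfold fall would still leave over 100 reads, so pseudocounts would hardly matter. The fall is already specified relative to other taxa, which is essentially what the centred log-ratio measures, and with every mouse alive there is no survivor selection.

So I expect all eight estimates, including vehicle, to be clearly negative and clustered around minus 3 in log2 units, or minus 2.1 in natural logs. Each should have a standard error of roughly 0.4 log2 units, somewhat more with cage effects, so most would show about a fivefold to thirteenfold fall. Their order should be random with respect to drug, and the common drop would reflect irradiation.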